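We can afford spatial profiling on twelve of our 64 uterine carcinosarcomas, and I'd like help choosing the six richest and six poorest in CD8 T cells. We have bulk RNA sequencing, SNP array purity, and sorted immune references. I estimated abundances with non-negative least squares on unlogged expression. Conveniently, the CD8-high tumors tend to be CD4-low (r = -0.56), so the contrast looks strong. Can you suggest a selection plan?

Hold off on cutting blocks, because that contrast could come from the calculation. A residual ten times larger weighs a hundred times more, so one hugely expressed gene can tip a tumor toward CD8 and away from the similar CD4 profile. You could end up selecting on that gene. Here is my plan.

1. Prepare the inputs. Retain immune signature genes with purity correlations of r ≤ -0.2 and P ≤ 0.05. Batch-correct both datasets together and use the median of at least ten samples for each reference. Where types correlate at 0.9 or above, keep one. Drop every signature gene ranking in any reference's highest 1%.

2. Rerun the fit. Minimize Σ_g (Y_g − Σ_c f_c X_gc)² with f_c ≥ 0, where Y_g is tumor expression of gene g and X_gc is its level in cell type c. A CD4 to CD8 Pearson correlation of -0.3 or less remains suspect.

3. If so, prune from the tumor side. This matters most, because reference trimming cannot see genes that soar only in tumors. Note the highest remaining signature gene in each of the 64 samples. Strike all of these from every sample and the reference, fit again, and repeat until the correlation rises above -0.3.

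4. Audit the outcome. Save the gene list and the correlations before and after. Few genes should be gone, and subset markers must remain. If they don't, or the anticorrelation persists, select on combined T cells instead.

5. Shortlist both ends of the refitted CD8 ranking. Use CD8 alone, since dividing by CD4 does not give a cell ratio.

6. Stain the shortlist for both subsets before choosing twelve. The cutoff is a working rule with unproven accuracy benefits, and passing it is built into the loop. If staining confirms the inverse pattern, keep that finding.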